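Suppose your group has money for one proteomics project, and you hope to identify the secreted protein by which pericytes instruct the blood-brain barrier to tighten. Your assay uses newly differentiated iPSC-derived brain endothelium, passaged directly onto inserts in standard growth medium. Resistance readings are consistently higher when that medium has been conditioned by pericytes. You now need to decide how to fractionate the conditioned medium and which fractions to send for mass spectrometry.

Before fractionating anything, repeat the assay with 10 µM Y-27632 during the first 24 hours after seeding. This ROCK inhibitor helps cells attach and spread even if they were never frozen. Leave it out and resistance can halve, a deficit that pericyte secretions repair. Your expensive protein hunt might therefore identify a remedy for plating stress. Seed with and without the drug, withdraw it, then give each set conditioned or plain medium. Check this yourselves, since support comes from one donor background. Pursue an inducing factor if conditioning beats a high, stable, inhibitor-treated control.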